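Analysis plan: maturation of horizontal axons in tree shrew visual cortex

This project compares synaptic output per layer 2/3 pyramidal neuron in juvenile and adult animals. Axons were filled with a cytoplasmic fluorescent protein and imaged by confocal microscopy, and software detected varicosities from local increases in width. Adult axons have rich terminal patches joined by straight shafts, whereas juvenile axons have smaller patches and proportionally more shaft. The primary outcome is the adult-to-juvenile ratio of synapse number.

Varicosities will be counted separately in patches and shafts, with sizes and the detection threshold recorded. Synapses per neuron will be N(patch) × p(patch) + N(shaft) × p(shaft), where N is the count and p is the synaptic fraction.

A pooled count could distort the age ratio by inflating the shaft-rich juveniles most. In adult cat V1 superficial pyramidal axons, p is near 1 in clusters but around 0.55 on linking shafts, whose remaining swellings house mitochondria without vesicles. Those values have limited support and cannot be assumed for another species, age or label.

We will therefore calibrate both compartments at both ages. Varicosities covering the detected size range will be chosen from confocal images of several cells and reconstructed fully by correlated serial electron microscopy. The number with vesicles and a postsynaptic density, divided by all reconstructed, will give p. Cells will be compared before pooling, and synapses per varicosity will replace p if multisynaptic boutons are common.

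Confidence limits on each factor will be carried into the ratio, which will describe number and not strength.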